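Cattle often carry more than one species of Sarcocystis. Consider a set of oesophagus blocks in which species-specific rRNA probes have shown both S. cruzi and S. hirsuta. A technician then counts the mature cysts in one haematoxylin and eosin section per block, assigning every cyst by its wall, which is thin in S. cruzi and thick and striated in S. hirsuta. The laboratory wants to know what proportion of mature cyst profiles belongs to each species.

Divide each species' count by the sum of the two, and report that proportion for each animal with its sampling uncertainty.

This calculation can mislead when the counts come from species probes, because even well-controlled probes may leave parasites unlabelled in mixed infections. Such counts need checking against a genus probe on an adjacent section. Here, however, the probes only established presence. Every counted cyst was found with a routine stain and identified by its wall, so probe sensitivity never entered the numbers. The sum is the correct denominator.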